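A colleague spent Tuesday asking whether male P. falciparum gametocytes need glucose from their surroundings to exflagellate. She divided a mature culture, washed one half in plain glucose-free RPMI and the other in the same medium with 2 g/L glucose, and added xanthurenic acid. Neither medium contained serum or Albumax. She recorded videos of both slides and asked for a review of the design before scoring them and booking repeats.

The design needs a trace of serum put back. Leaving it out removes a source of glucose, but apparently also removes an unidentified component that makes exflagellation dependable. Her glucose arm may work one week and falter the next, and a blank glucose-free slide means little beside a weak positive. Even excellent videos from Tuesday could not rule this out.

She should repeat the experiment with 0.1% human serum in both arms, throughout three brief washes at 37°C and activation. This contributes roughly 5 µM glucose, a twentieth of the half-maximal concentration, and should allow full exflagellation with added glucose and none without. Returning to the customary 10% would contribute about 500 µM and conceal the dependence.

Twenty minutes after adding 100 µM xanthurenic acid at room temperature, she should count centres relative to a portion of that culture given glucose and 10% serum. Rounded cells do not count, since starved males also round up.

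Support for 0.1% is limited, so she should verify it by titrating her serum, with and without glucose, across at least three cultures.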